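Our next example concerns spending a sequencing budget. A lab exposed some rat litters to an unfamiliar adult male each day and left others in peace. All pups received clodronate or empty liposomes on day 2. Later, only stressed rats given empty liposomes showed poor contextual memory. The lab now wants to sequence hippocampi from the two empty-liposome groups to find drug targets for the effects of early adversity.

Those targets are useful only if they reflect adversity itself. Empty liposomes may alter newborn microglia, so both the genes and the deficit could reflect stress plus a second challenge. Clodronate would protect in either case. This possibility is unconfirmed, but test it before you spend. Raise saline-injected and uninjected pups, stressed and unstressed, alongside the liposome groups. Compare the stressed-minus-unstressed memory difference across treatments. If all three controls show a similar deficit, proceed, preferably with uninjected tissue. If it requires an injection, your targets may partly reflect your own procedure.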